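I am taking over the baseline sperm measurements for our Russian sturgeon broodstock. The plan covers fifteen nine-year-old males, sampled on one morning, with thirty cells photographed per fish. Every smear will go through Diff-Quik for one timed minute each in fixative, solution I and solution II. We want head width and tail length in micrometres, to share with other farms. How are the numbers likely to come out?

These are absolute dimensions, taken from cells that have been treated to make them visible. Careful timing should make that treatment repeatable, but it says nothing about whether the cells keep their shape. A distortion shared by all the slides survives averaging and simply becomes part of the mean.

I should expect heads that are too wide and tails that are difficult to trace, perhaps reading short. Another farm using a different stain could then conclude that its fish have abnormally narrow sperm heads, when the fault lies in our baseline.

For this species the direction is known. A minute per Diff-Quik solution swells heads markedly, fixation notwithstanding, and shows tails only faintly. Neither the cause nor the amount is established, so I can't apply a correction. Cutting to five seconds saves the heads and nearly loses the tails, and plain eosin offers no better compromise.

I'll rewrite the plan around Spermac, which shows both and agrees closely with electron microscopy. Each smear gets 5 minutes in the kit's fixative, 15 minutes drying at 37 °C, then 1 minute each in A, B and C, with a tap-water wash every time. On the first few slides I'll look for heads about 1.3 µm wide and tails about 54 µm long, midpiece included, treating these as guides because they rest on few fish.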